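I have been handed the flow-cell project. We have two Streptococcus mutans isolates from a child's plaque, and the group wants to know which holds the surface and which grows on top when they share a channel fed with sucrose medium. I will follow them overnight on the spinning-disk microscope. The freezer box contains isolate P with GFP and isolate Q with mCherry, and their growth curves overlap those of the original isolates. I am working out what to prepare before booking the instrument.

Each isolate exists in only one color, so anything I see in the red channel could belong to Q or to its construct. An mCherry construct can turn one S. mutans isolate from a lawn into clumps while leaving another unchanged. If that happened to Q, I might report that it naturally towers over P. The growth curves cannot settle this, and neither would crystal violet or plate counts, because the same number of cells can build very different structures.

Here is what I need to do.

1. I will make P-mCherry and Q-GFP to complete the set of four.
2. I will run each alone, alongside both unlabeled parents, at the intended flow rate in at least three independent experiments. This comparison deserves most of my effort.
3. I will take stacks at five or more positions per channel, using one spectrally separate counterstain for all six strains and fluorescent dextran for glucan. I will record lawn or aggregate form, coverage, aggregate size and thickness.
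4. I will drop any strain that consistently differs from its parent by more than replicates differ. That applies to green strains too.
5. If only Q-mCherry fails, I will pair P-mCherry with Q-GFP. If nothing fails, I will run both color assignments and check that the layering follows the isolate. If no valid pair survives, I need another reporter or vector. No mixture containing an altered strain goes into an average.
6. I will grow the chosen strains alone and mixed 1:1 at the same total inoculum. Using side views as well as projections, I will measure height, volume per area and overlap, comparing each strain with itself grown alone.

The evidence for this effect is thin, and the cause could be another part of the construct, such as the resistance marker. Only my own images will show whether it happens under flow.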